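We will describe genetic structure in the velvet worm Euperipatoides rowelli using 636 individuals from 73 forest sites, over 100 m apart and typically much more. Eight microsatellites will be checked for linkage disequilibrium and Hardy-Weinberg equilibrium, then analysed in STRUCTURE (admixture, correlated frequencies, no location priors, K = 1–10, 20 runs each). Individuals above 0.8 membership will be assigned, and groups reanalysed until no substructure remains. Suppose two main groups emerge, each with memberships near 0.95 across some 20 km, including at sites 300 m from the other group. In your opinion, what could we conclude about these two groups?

If I imagine life as this velvet worm, I spend nearly all my time inside a damp log, and crossing open ground risks drying out. I breed near my birthplace, and collection does not alter my genotype. Such limited movement should produce isolation by distance, which STRUCTURE can divide into artificial groups when sampling is patchy.

Could that explain this result? A smooth gradient should give intermediate memberships near the boundary, or a break across a large sampling gap. Here membership stays near 0.95 for some 20 km, then switches within 300 m, roughly a seventieth of that distance. Distance alone is a poor explanation. Relatives sharing logs could generate small clusters in later rounds of subdivision, but hardly two groups consistent across so many sites.

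I would conclude that these are two real, genetically distinct populations meeting at a sharp boundary, with little recent mixing at the sampled sites. Secondary contact is plausible, but these data do not establish whether a habitat barrier, very slow dispersal or reproductive incompatibility keeps the boundary narrow. Calling them separate species would need further evidence, particularly from the logs between the closest sites.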